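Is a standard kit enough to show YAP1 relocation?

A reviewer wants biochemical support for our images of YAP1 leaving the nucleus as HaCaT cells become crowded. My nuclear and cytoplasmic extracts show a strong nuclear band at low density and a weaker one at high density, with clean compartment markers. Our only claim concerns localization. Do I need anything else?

Your kit is enough, since ordinary fractionation can track YAP1 and yours agrees with immunofluorescence. That doesn't exclude partial leakage or demonstrate chromatin binding.

If visibly nuclear YAP1 ever blots as soluble, or you need harshly washed chromatin, guard against washout. Give intact, rinsed cells 30 minutes in PBS with 1 mM DSP crosslinker, quench with Tris, and extract with 6 M guanidine buffer. This removes most actin while YAP1 remains pelleted. Wash, reverse with DTT and heat, then blot. Labs get mixed results, so compare with and without DSP yourself.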